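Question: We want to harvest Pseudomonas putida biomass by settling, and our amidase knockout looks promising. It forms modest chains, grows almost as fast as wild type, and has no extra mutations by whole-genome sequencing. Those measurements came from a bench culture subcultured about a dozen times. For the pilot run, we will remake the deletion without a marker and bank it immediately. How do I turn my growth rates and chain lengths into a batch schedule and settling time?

Best answer: Hold off on that calculation, because your newly banked strain may behave quite differently from the one you measured. Amidase mutants can start out very slow and heavily chained, then improve greatly over five or so subcultures without any suppressor showing up in the sequence. Your pilot could therefore grow later and settle differently than predicted, or struggle in broth altogether.

This behavior is documented only qualitatively, in one other species, so there is no factor you can apply to your numbers. The essential job is to measure the new deletion when fresh and again after subculturing.

1. Freeze several independent mutants as soon as you isolate them. Keep the tiny and tacky colonies too. Log every passage, including those used for marker removal.
2. Score growth, colony texture, and morphology right away on agar, then see whether they grow in your liquid medium.
3. Carry the mutants and parent through at least twelve passages, saving frozen samples along the way. Five is the usual minimum, but you need to cover your bench culture's history.
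4. Test early and late samples in the same session, keeping regrowth brief. Include your settling assay.
5. Record the full spread of chain lengths and clumps by light microscopy, with little pipetting. Watch the longest chains, since short ones may be common at both stages. Electron micrographs can miss long chains caught in clumps.
6. Evaluate each property on its own. An unchanged motility defect, for example, would not establish that growth is stable.
7. Sequence early and late cultures and complement the deletion. These address secondary mutations and whether the gene is responsible, but cannot tell you that severity stayed constant.

If independent fresh isolates match their descendants, passaged material is reasonable for measuring those properties. If they differ, document both with passage numbers. The earliest is your best estimate of the deletion's effect, although even a first colony may have adapted, which inducible depletion could probe. Base the schedule on the passages you will actually run.

Until then, label your figures as coming from a passaged strain with no detected secondary mutations, whose initial defect may have been greater.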